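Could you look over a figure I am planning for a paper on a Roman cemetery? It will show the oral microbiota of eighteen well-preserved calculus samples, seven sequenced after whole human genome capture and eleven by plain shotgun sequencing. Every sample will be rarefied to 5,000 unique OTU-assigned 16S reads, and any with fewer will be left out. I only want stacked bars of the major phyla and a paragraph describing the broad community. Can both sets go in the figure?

Yes, plot the phylum proportions from your rarefied table, with both sets together. At equal assigned depth, captured and shotgun calculus give similar overall phylum profiles.

Capture causes trouble when someone predicts usable reads from an apparent 16S count. The workflow roughly halves the fraction of those reads that reach an OTU, so a shotgun assignment rate promises too many. Your figure involves no such prediction. Each bar rests on 5,000 reads that have already been assigned, and you are asking only about broad composition. Whether the lower rate reflects lost reads or added unassignable ones makes no difference to that.

I would proceed in the ordinary way:

1. Process all the samples with the same settings and rarefy as you propose.
2. Sum the OTU counts within each phylum and divide by 5,000.
3. Draw the bars, and give each sample's library type in the legend.

You need no correction factor or extra sequencing for this purpose. Make the figure and write your paragraph at the phylum level.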